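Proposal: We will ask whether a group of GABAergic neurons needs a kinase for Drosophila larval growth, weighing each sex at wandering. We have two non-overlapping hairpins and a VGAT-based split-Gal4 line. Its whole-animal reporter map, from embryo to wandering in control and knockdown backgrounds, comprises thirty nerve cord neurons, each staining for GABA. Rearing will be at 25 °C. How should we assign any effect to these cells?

Review: Off-target silencing is the obvious concern, but agreement between your two independent hairpins would answer it.

You would be letting a driver define a cell class, which misleads when unexamined cells share the label and contribute to the result. Streptococcal sugar probes, for instance, overcount specific B cells, probably by binding an unrelated receptor on others. Likewise, ordinary VGAT-Gal4, unlike Gad1-Gal4, reaches the brain's insulin-producing cells, so matching size effects can have different sources.

That requires outsiders in the pattern. Your map covers the relevant stages and genotypes, and independently identifies every cell as a GABA-positive nerve cord neuron. There is nothing to subtract. Cross the line to each hairpin, compare with driver-only and hairpin-only larvae, and assign a shared effect to those neurons.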